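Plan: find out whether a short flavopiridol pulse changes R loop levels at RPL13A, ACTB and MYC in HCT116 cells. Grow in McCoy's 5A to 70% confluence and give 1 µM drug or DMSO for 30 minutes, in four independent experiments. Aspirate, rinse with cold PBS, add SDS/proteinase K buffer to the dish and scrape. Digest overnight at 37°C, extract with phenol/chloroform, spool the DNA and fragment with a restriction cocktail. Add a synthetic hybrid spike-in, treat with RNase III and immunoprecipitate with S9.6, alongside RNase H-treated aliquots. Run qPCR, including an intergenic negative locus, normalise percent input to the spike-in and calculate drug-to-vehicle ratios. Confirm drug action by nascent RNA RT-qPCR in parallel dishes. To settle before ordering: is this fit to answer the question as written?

With a pulse this short, I first ask whether the harvest could erase the effect. Flavopiridol binds reversibly, so rinsing begins a washout, and paused polymerases could resume elongation if the cells stayed warm and intact. Here, though, the PBS is cold and lysis happens directly in the dish. There is no trypsinisation or live-cell spin during which transcription could recover appreciably. DMSO and the brief chill are shared by both arms.

Next I consider whether hybrids could be lost or created afterwards. SDS and proteinase K disable cellular nucleases, and 37°C is mild enough to preserve most established R loops overnight. Phenol extraction and spooling are gentle, and without DNA denaturation, free RNA has little opportunity to invade the duplex. S9.6 also binds double-stranded RNA, whose abundance might change with the drug, but RNase III reduces that competition and should spare hybrids under normal conditions. The RNase H aliquots and intergenic locus will show how much signal is background.

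The spike-in arrives after extraction, so it cannot report earlier losses, but percent input already accounts for DNA recovery. It corrects for immunoprecipitation efficiency, including any improvement in capture when the drug lowers the total hybrid load. Restriction digestion limits resolution, so a promoter gain and a gene-body loss could offset each other within one fragment. That makes each result a fragment-level measurement, which still suits your question.

Finally, I check the timing. At a rough elongation rate of two to three kilobases per minute, polymerases already past the pause should clear these short genes within minutes, leaving much of the pulse for hybrids to turn over. Nascent RNA is an appropriate check, since mature ACTB and RPL13A messages would barely change in half an hour.

I am fairly confident the plan is fit to answer the question, with little risk that the handling creates or conceals a substantial change. I would place the order and go ahead as written.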